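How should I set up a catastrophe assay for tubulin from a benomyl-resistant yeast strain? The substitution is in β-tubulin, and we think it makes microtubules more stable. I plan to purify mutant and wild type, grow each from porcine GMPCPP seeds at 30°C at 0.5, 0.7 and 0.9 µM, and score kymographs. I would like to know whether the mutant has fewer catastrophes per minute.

A catastrophe frequency comes from watching microtubules elongate, counting their switches to shrinkage, and dividing by the total time spent growing. You therefore need seeded growth first, and an assembly-favoring mutant can give none that is usable at wild-type concentrations, even when fully active. Yeast β-T238A nucleates excessively there, yet is measurable about threefold lower, where wild type does not grow.

1. Before collecting long movies, dilute the pure mutant from your planned range to well below it, for example 0.9, 0.7, 0.5, 0.3, 0.2 and 0.1 µM. Run a wild-type control alongside. This step matters most.

2. If seeds elongate, record growth and catastrophes across the mutant's own range. Compare the proteins directly wherever both grow. If their ranges are separate, fit growth rate against concentration and compare slopes. Give each catastrophe frequency with its concentration, since that can affect it too.

3. If nothing works, mix mutant and wild type 1:1. Run the mixture and pure wild type at totals of 0.5, 0.7 and 0.9 µM, so that the wild-type half should be too dilute to grow unaided.

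4. Run wild type alone at 0.25, 0.35 and 0.45 µM. Its cutoff near 0.5 µM rests on informal experience, so confirm it in your chambers. The mixture is working if it elongates seeds while the corresponding half-strength control does not.

Mixing works for yeast α-V410A, which anecdotally shows no dynamics when pure. Whether it would work for your substitution is unknown.

If the dilutions reveal a usable range, count catastrophes there with pure protein. If only the mixture grows, count them in that, and report both growth rates and catastrophe frequencies as properties of the 1:1 mixture.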